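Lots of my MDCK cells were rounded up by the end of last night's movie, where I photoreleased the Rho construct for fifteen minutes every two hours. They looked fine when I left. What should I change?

I would cut the release to about five minutes and reduce the blue dose. Repeated Rho activation is the likeliest cause of rounding, followed by phototoxicity and poor conditions on the stage.

Last night's movie should help separate them:

1. If only expressing cells rounded, brightest first and worsening with each bout, it was too much Rho. Choose dimmer cells, keep the anchor in excess, and allow three to four hours between bouts. Protection by 10 µM Y-27632 would support this.
2. If nonexpressing neighbours rounded too, suspect the light. For wild-type LOV2, try one second every five to ten seconds at the lowest power that releases the construct. Image every five to ten minutes between bouts, with fewer z planes.
3. If cells outside the imaged fields also rounded, suspect evaporation, temperature or pH. Humidify the chamber, check that the medium is at 37 °C, and confirm 5% CO2 or add 20 mM HEPES. A mineral oil overlay limits drying.

Also follow a few rounded cells through time, since those that divide and flatten again are simply mitotic.

Tonight, include unstimulated positions and an untransfected well receiving the full light schedule. If expressing cells round even without blue, the construct is leaking in the dark, and a low-expressing stable or inducible line is your best fallback.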